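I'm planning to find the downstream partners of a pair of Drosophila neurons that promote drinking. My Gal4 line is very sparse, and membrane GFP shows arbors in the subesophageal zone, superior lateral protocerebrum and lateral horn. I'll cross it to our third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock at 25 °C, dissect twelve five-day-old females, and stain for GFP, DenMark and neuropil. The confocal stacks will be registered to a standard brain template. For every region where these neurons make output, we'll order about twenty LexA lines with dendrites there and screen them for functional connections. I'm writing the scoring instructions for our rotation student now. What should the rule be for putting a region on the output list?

Each region on the list costs you about twenty LexA lines, while each region wrongly left off could hide the partner you want. So the rule has to separate release sites from other sources of green signal without demanding a textbook axon.

It is tempting to ask whether synaptotagmin-eGFP is brighter than DenMark. But those channels have different antibodies, gains and losses with depth, so their ratio has no natural cutoff. Fly arbors also commonly mix inputs and outputs, which means strong DenMark should not disqualify a region.

Simply accepting any GFP has the opposite problem. Overexpressed synaptotagmin can appear in cell bodies, along transport routes and faintly in dendrites. I would expect that material to look smooth or finely speckled, whereas terminals should form clusters of swellings clearly brighter than the adjoining shaft. Judging this locally also avoids favoring whichever arbor is densest or nearest the objective.

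Other Gal4-positive cells are a small worry with such a sparse line, and twelve females of one age should be enough to show consistency. Registration could nudge boutons across the border between the lateral horn and superior lateral protocerebrum, but the original neuropil channel will settle that.

What remains is that your anatomy came from one reporter and your output map will come from another. A UAS insertion can express weakly without Gal4, and a vesicle marker would concentrate that expression into convincing boutons belonging to unrelated neurons. Those would recur in every brain and register beautifully. I don't know that your stock does this, but reproducibility alone would not expose it.

I would tell the student to list a region when clustered, bouton-like GFP puncta lie on the pair's known arbor in at least nine of twelve brains, regardless of DenMark, and are absent from that position without Gal4. For that one check, cross the stock to your background strain and stain and image a few female offspring identically. Nine is a practical cutoff, but I am fairly confident this rule will capture the substantial output regions, leaving your functional screen to establish the connections.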